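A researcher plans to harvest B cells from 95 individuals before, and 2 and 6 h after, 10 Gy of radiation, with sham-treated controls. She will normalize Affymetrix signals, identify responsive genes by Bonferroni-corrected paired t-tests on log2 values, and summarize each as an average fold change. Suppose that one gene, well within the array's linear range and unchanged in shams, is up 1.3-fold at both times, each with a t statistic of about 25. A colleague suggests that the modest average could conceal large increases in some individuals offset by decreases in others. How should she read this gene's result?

She should read it as a modest, highly consistent induction by radiation, with nearly everyone's expression rising at both times.

An average alone could hide opposing responses, but the paired t statistic tells her how much individuals differ. A 1.3-fold rise is about 0.38 log2 units. Since t equals the mean change divided by its standard error, the standard deviation of the individual changes is 0.38 × √95/25, or about 0.15 log2 units. If the changes are roughly normal, about 95% of people fall between 1.06-fold and 1.6-fold. That spread already includes measurement noise, so the biological variation is, if anything, smaller.

The colleague's scenario would need a much wider spread, whatever the shape of the distribution. Just one person whose expression halved would use up over 90% of the observed variation, leaving the other 94 almost identical. Large increases offset by decreases across the group would inflate the standard deviation and pull t far below 25.

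The signal is within the linear range, so the small change is not a result of array saturation, and the unchanged shams exclude handling or time in culture as its cause. A t of 25 with 94 degrees of freedom also easily survives Bonferroni correction. She can report the gene as radiation responsive, with 1.3-fold being a fair description of the typical individual at both 2 and 6 h.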